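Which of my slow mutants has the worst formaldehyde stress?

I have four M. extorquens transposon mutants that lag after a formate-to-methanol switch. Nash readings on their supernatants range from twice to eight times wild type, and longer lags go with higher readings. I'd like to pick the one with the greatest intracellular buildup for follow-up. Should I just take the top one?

You can't rank them yet. Your top mutant might simply leak, losing carbon and lagging while its internal formaldehyde and viability remain normal. That would produce the same correlation.

Repeat the switch with all four and wild type, starting around OD600 0.2 so that nongrowing cultures yield enough material. Keep lanthanides constant. Every two to three hours, count viable cells and pellet 5 mL at 16,000 × g, saving all the supernatant separately.

Bead-beat each pellet in a small, measured volume of Tris-buffered saline for five one-minute bursts, cooling between them. React 50 µL cleared lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes, add a fixed volume of 33 mM periodate, and compare absorbance at 550 nm with fresh standards. Scale that concentration by resuspension volume ÷ total cell volume. Exponentially growing wild type on methanol should hold roughly half a millimolar, though it spikes during the switch.

Choose a mutant whose internal peak exceeds wild type's as its counts fall. That supports toxicity without proving it, and it won't predict sensitivity to added formaldehyde.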